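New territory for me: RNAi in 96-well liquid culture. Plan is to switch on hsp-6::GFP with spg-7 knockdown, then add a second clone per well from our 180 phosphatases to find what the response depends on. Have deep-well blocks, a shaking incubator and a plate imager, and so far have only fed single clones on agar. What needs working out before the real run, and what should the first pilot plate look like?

Work out the mixing first. A second clone dilutes the spg-7 bacteria and its dsRNA can compete for the RNAi machinery, so weaker spg-7 knockdown will look like a hit. Your baseline should be spg-7 plus an irrelevant dsRNA, such as mCherry, since empty vector mainly controls for dilution.

Grow clones overnight in 1 ml LB with 50 µg/ml carbenicillin, induce with 1 mM IPTG for three hours, and resuspend in complete S medium with both additives. Start with 20 synchronized L1s in 100 µl per flat-bottomed well, at 20°C and 150 to 200 rpm in a humid box. Image at three and four days, using duplicate plates, after washing and adding levamisole. Wells that clear have starved.

For the pilot, fill the perimeter with buffer and give each inner column one condition. Use vector alone, neat spg-7, spg-7 with irrelevant dsRNA at 3:1, 1:1 and 1:3, and spg-7 mixed 1:1 with vector, atfs-1, dve-1, ubl-5 or GFP. Run three rows at a final OD600 of about 3 and three at 6. Measure GFP per worm area and record size, because delayed animals can look suppressed.

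Choose the ratio and density where induction is strong, atfs-1 nearly abolishes it and a little less spg-7 changes little. Repeat on another day, then screen in three independent runs with controls on every plate. If induction falls steeply with dilution, use a mitochondrial mutant such as nuo-6(qm200), or a titrated dose of antimycin A, and feed each phosphatase clone neat.

Either also makes a good secondary screen, since it removes hits that merely weaken RNAi. Sequence the surviving clones and test them on tunicamycin-induced hsp-4::GFP to catch general effects on expression.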